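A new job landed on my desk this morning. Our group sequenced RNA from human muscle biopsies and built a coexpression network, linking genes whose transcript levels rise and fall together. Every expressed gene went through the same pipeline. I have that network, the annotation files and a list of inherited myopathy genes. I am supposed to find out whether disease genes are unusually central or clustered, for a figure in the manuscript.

I should judge the myopathy genes against non-disease genes with the same mix of functions. Contraction and respiration genes tend to form coexpressed modules, so a list rich in them could stand out regardless of disease. Measuring all transcripts alike does not change that, and matching on degree would still leave the functions unequal.

First I need the labels. I'll take Gene Ontology biological process annotations, ancestors included, and remove electronic and physical-interaction evidence. As my edges come from expression, I'll remove expression-based evidence too, to avoid circularity. I'll keep terms with at least n genes whose children all fall below n, starting at 500 and adjusting until I have several dozen.

Both groups will contain only annotated network genes. My control pool will omit myopathy genes and those for related disorders.

I can't fill the terms separately, because a gene picked for one arrives with all its others. Instead I'll draw a random set S the size of my disease set D and score it as Σₜ(Dₜ − Sₜ)², where the entries count genes with term t. Then I'll try trading a random member for a random unused pool gene, keeping only trades that lower the score. I'll stop at zero or 100,000 tries and make sure the score has flattened. I need 1,000 fresh runs, plus unmatched sets from the same pool.

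Before trusting them, I'll check that matched scores are much smaller, that mean terms per gene agree with my list, and that the sets aren't near copies. I'll rerun with finer terms.

The figure will show disease quantiles against both controls across the interquartile range, with each quartile's p being the share of sets at least as extreme. A gap that closes fits a functional explanation. One that stays goes beyond these annotations, though it proves no cause. The method's support comes from protein networks, so only running both comparisons will tell me how much it matters here.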